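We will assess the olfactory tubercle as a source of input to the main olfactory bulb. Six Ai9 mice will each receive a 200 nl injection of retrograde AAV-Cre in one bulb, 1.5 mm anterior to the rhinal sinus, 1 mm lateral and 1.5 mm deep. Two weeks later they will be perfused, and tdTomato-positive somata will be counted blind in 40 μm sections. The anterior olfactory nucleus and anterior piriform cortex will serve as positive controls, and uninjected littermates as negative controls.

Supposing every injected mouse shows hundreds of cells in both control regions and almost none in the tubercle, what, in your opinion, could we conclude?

Let's trace what has to happen for a soma to turn red. Its axon takes up virus in the bulb, Cre is expressed, and the Ai9 reporter switches on permanently. That reporter works across neuronal types and needs very little Cre, so tubercle neurons aren't excluded by their transmitter identity. Hundreds of cells in both control regions tell us that injection, transport and detection worked in every mouse.

We might worry that 200 nl reaches only part of the bulb, missing tubercle axons that end elsewhere. For that to overturn our reading, a substantial projection would have to avoid the injected territory almost completely in all six animals. Feedback axons to the bulb generally spread widely, especially through the granule cell layer, and a deep injection should sample them well. Some topography exists, but we have no reason to expect such strict segregation. A small, focal projection remains possible, while a large hidden one is unlikely.

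We should also consider viral tropism, because retrograde AAV labels some pathways poorly. Our controls are glutamatergic cortical neurons, whereas tubercle neurons are mostly GABAergic striatal cells, so equal uptake isn't guaranteed. However, lower efficiency with such a sensitive reporter would usually give us fewer cells, and going from a major input to almost nothing requires near-total failure. The negative result also fits the anatomy, since the tubercle's main outputs run to the ventral pallidum and midbrain. A chemical tracer such as cholera toxin B would be worthwhile if we wanted to claim complete absence.

We can reasonably conclude that the tubercle provides little or no direct input to the main olfactory bulb as sampled, in clear contrast to the anterior olfactory nucleus and anterior piriform cortex. We would check the few labelled cells against the piriform border, and leave open a very sparse projection or indirect influence.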